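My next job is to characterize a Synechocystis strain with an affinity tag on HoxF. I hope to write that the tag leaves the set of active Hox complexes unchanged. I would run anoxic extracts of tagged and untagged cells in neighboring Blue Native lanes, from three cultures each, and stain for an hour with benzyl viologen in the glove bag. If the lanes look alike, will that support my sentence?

The usual approach is to stain in the bag and compare lanes, but both lanes could be missing a major form. With benzyl viologen in chamber-type gas of 3.6% H2, the Hox band near 210 kDa doesn't appear, although it is prominent under pure hydrogen. My tag could abolish that complex and leave me with two identical patterns at 165 and 140 kDa. Three cultures would only repeat the blind spot.

I need to see the large band in untagged cells before a match means much. I'll keep the extracts anoxic and run the pair of strains three times over at equal loads. Two pieces will go under 100% H2, in sealed containers flushed at a safely vented station, one with 1 mM methyl viologen and one with 1 mM benzyl viologen. The remaining piece will stay in the bag with 1 mM benzyl viologen for just as long, so I can tell whether the gas makes a difference.

I'll write my sentence only if the strains match under pure hydrogen, 210 kDa band included.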